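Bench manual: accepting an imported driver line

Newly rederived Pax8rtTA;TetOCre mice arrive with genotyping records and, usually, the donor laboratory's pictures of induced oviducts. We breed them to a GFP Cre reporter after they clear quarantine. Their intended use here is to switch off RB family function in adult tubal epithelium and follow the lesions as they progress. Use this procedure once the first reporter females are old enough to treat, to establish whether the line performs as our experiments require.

The usual first move is to compare Pax8-expressing organs with and without doxycycline and accept the line if untreated samples are dark. That misses the thymus, whose epithelium can recombine in these mice with no inducer. Once RB family function is lost there, E2F and Foxn1 drive growth that can fatally crowd the lungs.

1. Write the necropsy list from three questions: where is the driver expressed, where does it leak, and where would our mutation do damage? The last two put thymus beside oviduct and ovary. Kidney and uterus are useful extras.
2. Allocate about a dozen females of similar age evenly between plain water and two weeks of doxycycline at 2 mg/mL. Age matters because recombined cells can accumulate.
3. Open the chest of every mouse, and take the full list from both groups. Above all, keep the never-treated thymi, which reveal whether thymic recombination needs the drug.
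4. Cut thymic sections and mark the epithelium with keratin or EpCAM antibodies. Record what proportion of marked cells carry GFP. Bulk fluorescence is misleading because thymocytes vastly outnumber them.
5. Evaluate organs one at a time, since tight control in one does not certify another. The likely pattern is GFP in treated oviduct, none on the ovarian surface, and GFP in thymus under either condition. This rests on little published work, so verify it in the imported stock.
6. Where thymic GFP is present, test a few mice of the experimental genotype on and off doxycycline before expanding. A reporter thymus lacks the growth stimulus, so its size proves little. Track breathing through the intended endpoint, and assess thymic weight and histology against Cre-negative littermates.
7. If you find overgrowth, restrict the line to early lesions. For longer work, validate an Ovgp1-based Cre or place culture-recombined oviduct organoids in the ovarian fat pad. Do not titrate doxycycline, because this recombination happens without it.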